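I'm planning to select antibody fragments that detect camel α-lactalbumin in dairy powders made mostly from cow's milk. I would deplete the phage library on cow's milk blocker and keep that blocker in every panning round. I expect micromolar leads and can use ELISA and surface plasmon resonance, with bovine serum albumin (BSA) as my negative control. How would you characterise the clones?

The standard comparison with BSA would miss binding to cow α-lactalbumin, your target's close relative in both blocker and powders. Depletion removes only some unwanted clones. With an oligomer-prone scaffold, lysozyme binders panned in milk can bind immobilised, calcium-depleted α-lactalbumin roughly as strongly as their target. For your fragments, something similar is a possibility to check, even with low background.

Get cow α-lactalbumin in the calcium and folding state found in your reconstituted powders. Flow each lead at 0.078–10 µM over camel protein, cow protein and BSA, and compare its affinities. Include the unselected framework at up to 10 µM to detect inherited binding.

Next, mix subsaturating fragment with buffer, camel protein, BSA or native cow protein titrated to about 100 µM. Transfer to wells coated with camel protein and blocked without dairy. Competition from cow protein but not BSA confirms cross-reaction, and competition from camel protein alone supports selectivity. If camel protein cannot compete, suspect binding to plastic or adsorbed protein.

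Keep clones that distinguish the species well enough. If none does, try changing blocker and counter-selecting on cow α-lactalbumin, then remeasure.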